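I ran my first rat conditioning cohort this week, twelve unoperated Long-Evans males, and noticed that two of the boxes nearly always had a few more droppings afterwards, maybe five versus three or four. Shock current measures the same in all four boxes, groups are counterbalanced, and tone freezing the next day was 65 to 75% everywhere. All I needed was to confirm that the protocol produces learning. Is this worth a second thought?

No, your protocol works. A difference of one or two droppings is ordinary variation between rats, and with only three animals per box it can easily line up with particular boxes by chance. The things that would matter are already covered: the current matches, the groups are counterbalanced, and 65 to 75% tone freezing in every box is a solid conditioned response.

Go ahead with the same settings, keep counterbalancing, and clean and dry the grids and trays between rats as usual.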